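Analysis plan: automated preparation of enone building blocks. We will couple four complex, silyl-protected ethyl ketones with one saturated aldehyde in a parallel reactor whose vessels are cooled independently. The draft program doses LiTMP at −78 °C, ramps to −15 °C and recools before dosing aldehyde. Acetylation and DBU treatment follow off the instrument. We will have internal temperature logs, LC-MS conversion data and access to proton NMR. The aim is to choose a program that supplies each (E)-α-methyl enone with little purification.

The usual approach is to choose the program by aldol conversion and trust elimination to give E, but complete conversion can conceal poor eventual geometry. Complex ethyl ketones enolized above −30 °C can end up near 3:1 E/Z despite recooling and excess DBU. We will therefore vary the enolization temperature and judge each run at the enone stage.

1. Each ketone, about 0.05 M in THF, will receive LiTMP (2 equivalents) dropwise at −78 °C and stir for 30 minutes.
2. The default program will warm only to −50 °C for 20 minutes. A small companion run will use the drafted −15 °C. Runs will be classified by their highest internal temperature during enolization.
3. Both will return to −78 °C and react with aldehyde (1.5 equivalents) for 2 hours. After a bicarbonate quench and chromatography, all adduct diastereomers within each run will be pooled.
4. Each pool will be acetylated with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, quenched with pH 7 buffer and purified.
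5. Elimination will use DBU (35 equivalents) in THF overnight at room temperature, followed by pH 7 buffer.
6. We will integrate the β-vinyl protons before chromatography can distort the ratio. Percent Z equals 100 × Z/(E + Z). The E signal normally lies downfield, near δ 6.6, and will be confirmed by an NOE between the α-methyl and γ-protons.
7. Programs will be ranked by crude E fraction and then isolated yield, with roughly 60–65% overall as the expectation.

Any preparative run that exceeds −30 °C during enolization will be repeated colder or scheduled for isomer separation, allowing for about 25% Z. That allowance rests on a narrow range of ketones, and the mechanism is unproven, so each substrate's own paired runs will determine its final program.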